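How much of a score belongs to the thing it's named after? In dopamine transporter imaging, brains are scaled to a template and a fixed number of the brightest voxels are averaged. Scaling leaves small heads with oversized target regions, so only the bright core is counted and binding reads high.

In fluorescence anisotropy, a labelled probe reports protein by tumbling more slowly once bound. DNA and RNA in cell extracts raise the reading too, probably by thickening the liquid. In both methods, samples rich in something irrelevant earn extra credit.

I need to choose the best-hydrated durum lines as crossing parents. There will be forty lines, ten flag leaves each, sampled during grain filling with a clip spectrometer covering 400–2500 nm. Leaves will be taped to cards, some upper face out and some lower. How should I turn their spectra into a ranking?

My lines won't all present the same surface. Any score sensitive to that difference will reward it along with water. The share of undersides is my head size or nucleic acid load, and it could promote an ordinary line to parent. I can't digest it away, and a fixed correction is unsafe because the gap can vary with irrigation.

Wheat undersides reflect more near-infrared and less around 1600 nm, probably owing to structure or composition. Indices contrasting these bands call them wetter, though the strong water bands favour the top. I'll therefore rank on equivalent water thickness from the PROSPECT leaf model, which has no detectable face bias. Before taping, I'll scan a subset on both faces to confirm agreement, and check it against (fresh mass − dry mass)/area.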